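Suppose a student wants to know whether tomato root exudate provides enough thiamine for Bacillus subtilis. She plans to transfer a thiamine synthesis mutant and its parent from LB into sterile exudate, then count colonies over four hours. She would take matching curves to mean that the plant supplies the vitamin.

**Would matching curves settle it?**

No. Rich-broth preculture hides the defect of Listeria menaquinone mutants in short macrophage assays. Whether that happens here needs testing.

**What should she add?**

She should also pregrow both strains in defined medium with limiting and ample thiamine, choosing doses by titration, then inoculate equal viable counts into exudate with and without thiamine.

**How should she decide?**

If limited mutants keep pace, supply by the exudate is supported. If only they fail and thiamine rescues them, she reports a requirement dependent on prior supply. Other failures mean investigating the medium, starvation damage or delivery.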